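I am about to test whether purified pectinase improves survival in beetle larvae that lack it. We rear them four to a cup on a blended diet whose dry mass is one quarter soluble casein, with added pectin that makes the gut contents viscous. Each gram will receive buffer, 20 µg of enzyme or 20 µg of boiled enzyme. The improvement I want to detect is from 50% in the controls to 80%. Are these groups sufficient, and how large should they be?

Survival responds to a trace of extra protein only when usable protein is scarce. That can happen when larvae cannot open the cells of intact leaves. Boiled enzyme may then give partial rescue, calling for larger groups and an unrelated protein control. Your diet is one quarter soluble casein, so another 20 µg adds nothing of nutritional consequence. Keep your three groups and expect boiled enzyme to track buffer.

For 80% power at a two-sided significance level of 0.05, the ordinary calculation gives 7.85 × (0.5 × 0.5 + 0.8 × 0.2)/0.3², or 36 larvae per group. Allow for shared cups by multiplying by 1 + 3ρ, where ρ is the correlation among cupmates. Assuming 0.1, set up twelve cups per treatment.

Assign cups at random and use the same buffer throughout. Make sure the boiled stock is inactive and the working stock remains active in the diet and gut. Analyze deaths by Cox regression with cup as a cluster. If active enzyme beats both controls, you can attribute the gain to its activity.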